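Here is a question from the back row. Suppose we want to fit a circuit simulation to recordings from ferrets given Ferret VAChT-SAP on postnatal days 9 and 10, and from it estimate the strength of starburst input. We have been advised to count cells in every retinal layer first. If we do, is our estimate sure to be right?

No. Counting reveals what is missing, but cannot tell you which loss changed your recordings. In central ferret retina, this treatment removes about nine in ten horizontal cells, hitting them as hard as starburst cells, although its antibody stains selectively and most ganglion cells live. So compare treated and saline sections through every layer, including calbindin and calretinin stains. For a starburst parameter, the first thing to try is an independent, more selective manipulation. With these recordings, fit a general circuit disruption and call the result a treatment effect.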